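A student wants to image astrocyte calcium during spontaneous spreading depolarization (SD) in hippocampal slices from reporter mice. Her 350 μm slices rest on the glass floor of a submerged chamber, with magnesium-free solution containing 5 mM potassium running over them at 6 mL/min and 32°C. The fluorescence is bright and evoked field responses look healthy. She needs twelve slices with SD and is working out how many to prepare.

**How many slices would her present arrangement require?**

Divide the number needed by the chance of SD for that species and chamber. With flow over the top only, roughly one mouse slice in five produces SD within an hour, so she needs about 12/0.2 = 60. Preparing twelve and a few spares, on the assumption that hyperexcitable tissue will oblige, would leave her far short.

**Which change would help most?**

She should raise the slices on a mesh so that solution passes both faces. About four in five should then produce SD, reducing the requirement to 12/0.8 = 15. Better oxygenation is the likely reason, though it is unproven. These rates rest on limited evidence, so she should check them in a pilot, recording in CA3 for a full hour and identifying SD by a negative DC shift of around 3 mV with a slow optical wave.

**Could dye-loaded slices from young rats substitute if mice run short?**

They would be a poor substitute. Submerged rat slices mostly give seizure-like events and little or no SD, even when young and supplied from both sides. She would have to trigger SD with focal potassium, giving up spontaneous onset, or use an interface chamber, which is unsuitable for an immersion objective.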